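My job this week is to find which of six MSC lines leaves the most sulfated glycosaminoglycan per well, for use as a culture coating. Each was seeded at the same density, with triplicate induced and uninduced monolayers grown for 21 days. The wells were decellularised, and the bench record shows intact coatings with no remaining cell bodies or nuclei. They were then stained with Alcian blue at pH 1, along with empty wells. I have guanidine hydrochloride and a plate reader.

Will total dye measure what we want? It misleads in intact monolayers when some lines stain inside their cells, since they can then read as high as lines that deposit matrix. These wells had their cells removed before staining, and the removal was checked. What bound the dye is the coating itself, so ordinary extraction answers the question.

1. I'll make sure all wells have had the same rinses and that the last rinse is colourless, then drain them fully.
2. I'll add an equal volume of 6 M guanidine hydrochloride to every well, including the stained empty ones. The plates will be sealed against evaporation and rocked overnight at room temperature.
3. In the morning I'll check that the colour has gone into solution, transfer equal volumes to a clear plate, clear any bubbles and read absorbance near 600 nm. Anything above the linear range gets diluted in the same solution and read again.
4. I'll subtract the empty-well blank to account for dye held by the plastic, allowing for any dilution.
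5. For each line, I'll report the mean and standard deviation of the induced wells, with the uninduced values beside them to show what induction added.
6. I'll rank by the blank-corrected induced mean. We want the most material per well, so there is no reason to divide by cell number. Lines separated by less than the replicate scatter will share a rank.

The triplicates come from one culture run, so if the leaders are close I'll repeat those lines before we commit to a large batch. Otherwise I'll recommend the line with the highest absorbance. I can start the extraction this afternoon and have the table ready tomorrow.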